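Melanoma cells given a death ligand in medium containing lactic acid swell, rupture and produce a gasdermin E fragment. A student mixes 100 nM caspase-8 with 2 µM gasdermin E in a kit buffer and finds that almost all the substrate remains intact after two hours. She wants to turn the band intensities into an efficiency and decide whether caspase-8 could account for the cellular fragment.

Well below Km, intact substrate decays exponentially, so kcat/Km ≈ −ln(1 − f)/(E × t), with cleaved fraction f, active enzyme concentration E and time t. This efficiency depends on pH, and lactic acid can acidify cells. She should therefore determine it at pH 7.4, 7.0 and 6.5, then at her cells' measured internal pH. Caspase-8 cuts gasdermin E markedly better at 6.5 and apparently bypasses caspase-3 in acidified cells. Because the evidence is sparse and both enzymes cut at Asp270, she should also deplete each separately.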